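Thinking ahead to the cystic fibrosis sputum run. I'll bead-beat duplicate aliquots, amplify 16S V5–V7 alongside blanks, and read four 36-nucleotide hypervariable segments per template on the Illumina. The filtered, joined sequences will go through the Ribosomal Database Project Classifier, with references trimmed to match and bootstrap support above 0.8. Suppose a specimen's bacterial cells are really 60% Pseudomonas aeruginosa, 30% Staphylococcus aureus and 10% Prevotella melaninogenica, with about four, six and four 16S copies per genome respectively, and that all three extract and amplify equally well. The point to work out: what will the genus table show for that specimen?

Amplicon sequencing samples 16S gene copies, so with equal extraction and amplification, each organism contributes reads in proportion to its cell number multiplied by its copies per genome. The Classifier then assigns each sequence from its eight-base words and makes no copy-number adjustment in the raw counts.

For every 100 cells, Pseudomonas supplies 60 × 4 = 240 copies, Staphylococcus supplies 30 × 6 = 180, and Prevotella supplies 10 × 4 = 40. The total is 460.

Are four short segments enough to name them? Together they give 144 nucleotides concentrated in variable regions, and the references are trimmed to match, so like is compared with like. These three genera belong to different phyla and will not be confused with one another. Most good reads should reach genus level at 0.8 support, with any that fall short left at a higher rank.

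The genus table should therefore show about 52% Pseudomonas, 39% Staphylococcus and 9% Prevotella, without species names. The duplicates should agree closely, since counting error at thousands of reads is around a percentage point or less.

All three genera appear in the correct rank order. Staphylococcus sits about nine points above its share of cells because it carries six copies to the others' four. To recover cell proportions, divide the read shares by four, six and four respectively and rescale to 100%, which returns 60%, 30% and 10%.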